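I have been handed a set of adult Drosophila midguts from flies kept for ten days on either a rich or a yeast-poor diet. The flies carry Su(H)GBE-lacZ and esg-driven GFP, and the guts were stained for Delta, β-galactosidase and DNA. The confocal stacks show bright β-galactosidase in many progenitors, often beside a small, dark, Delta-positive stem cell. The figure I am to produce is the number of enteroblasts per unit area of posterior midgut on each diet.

The usual approach is to score Su(H)GBE-lacZ-positive cells, and its flaw is that it misses weak Notch activity. Intestinal stem cells have a low baseline that this reporter leaves at background. If I needed their activity, I would switch to E(spl)mβ-lacZ, which shows them faintly beside much brighter enteroblasts, and I would confirm that Notch RNAi abolished the faint signal.

My figure, however, is a count of enteroblasts. They have strong Notch activity, and this reporter identifies them well. No stem cell intensity enters the calculation, and dark stem cells actually make each pair easier to score. The existing stacks will do.

I will code the files to hide the diet and outline the same posterior region in each gut. Using one threshold for both groups, I will count cells that are GFP-positive, β-galactosidase-positive and Delta-negative, checking the DNA channel so that each nucleus is counted once. Then I will divide each count by the outlined area and compare the diets, treating each gut as one replicate.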